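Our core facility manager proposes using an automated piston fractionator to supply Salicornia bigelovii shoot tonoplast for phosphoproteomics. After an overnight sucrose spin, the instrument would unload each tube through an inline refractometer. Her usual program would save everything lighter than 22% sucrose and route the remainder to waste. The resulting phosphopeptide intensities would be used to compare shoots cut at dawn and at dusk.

That program risks sending much of the tonoplast to waste. However the tube is unloaded, this tissue's tonoplast sits at an estimated 1.12 g/mL after an overnight gradient, in the 26–31% sucrose region. The refractometer reports sucrose concentration but cannot identify a membrane.

She should use continuous 20–45% gradients, spun at 4°C for 14 hours at 100,000 × g, and reprogram the collector to save all twelve 2 mL fractions. She should then immunoblot them for V-ATPase and pool each tube's peak fractions for the dawn and dusk comparison.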